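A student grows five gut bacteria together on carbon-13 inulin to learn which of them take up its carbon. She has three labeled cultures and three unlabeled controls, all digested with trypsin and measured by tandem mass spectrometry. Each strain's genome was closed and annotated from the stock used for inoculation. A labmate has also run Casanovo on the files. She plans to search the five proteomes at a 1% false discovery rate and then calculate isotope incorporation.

**Question 1. When can a generous database cost you correct labeled peptides?**

This happens when the entries are de novo predictions made from the spectra being searched. Many are wrong, and some have the mass of a real peptide with a few residues changed. Having been fitted to those spectra, such variants can beat both the true sequence and the decoys. The label goes to the wrong organism or to none, and deleting the match afterward does not bring back the right one. Such a database needs strict filtering before the search, starting at a Casanovo score above 0.99.

**Question 2. Does that concern change this student's plan?**

It does not. Her entries come from complete genomes of the very stocks she inoculated, so none was fitted to a spectrum. The Casanovo output is outside the database and competes with nothing. She has no prediction cutoff to tune, and ordinary target-decoy control is appropriate. She should keep all five proteomes whole and leave the predictions aside.

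**Question 3. How should she carry out the analysis?**

She combines the five proteomes with common contaminants and any protein ingredients of the medium, then adds reversed decoys. She searches with trypsin specificity and accepts peptides at a 1% false discovery rate.

Next she quantifies incorporation with MetaProSIP. Heavily labeled peptides often escape an ordinary search, so she uses unlabeled identifications as references, mixing in control digest and remeasuring if necessary. The controls should show natural abundance, about 1.1% carbon-13.

Finally, she assigns peptides to strains, treating leucine and isoleucine as identical and setting shared sequences aside. A strain has assimilated inulin carbon if several of its own peptides are enriched across replicates. That carbon may have come directly from inulin or from a neighbor's fermentation products.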